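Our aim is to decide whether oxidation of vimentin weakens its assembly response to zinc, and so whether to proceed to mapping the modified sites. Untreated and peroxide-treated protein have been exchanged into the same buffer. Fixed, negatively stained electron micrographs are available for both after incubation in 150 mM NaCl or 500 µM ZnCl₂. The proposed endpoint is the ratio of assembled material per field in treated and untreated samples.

The zinc ratio will not be calculated from the existing micrographs. Such grids show little of the large bundles that zinc produces, so the ratio would compare unrepresentative remnants. A treatment that prevented bundling could even appear to improve assembly if its smaller products stayed on the grid.

New zinc data will come from reactions assembled and imaged in place. For each preparation, we will combine 5 µL of 10 µM protein with 5 µL of 1 mM ZnCl₂ on glass, add a coverslip, and record unwashed, wet fields by differential interference contrast at 15 minutes. The endpoint will be the fibre-covered area fraction for treated protein divided by that for untreated protein, using preset field positions and identical mixing. FITC-labelled samples will verify protein content, and protein-free slides will define background.

Because bundling is less well documented at 500 µM, untreated protein at 2.5 mM zinc will be the positive control. Mapping will proceed if reduced coverage is supported by less protein pelleting at 100,000 × g for 30 minutes. The NaCl comparison will retain electron microscopy, and conclusions will apply only to purified protein.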